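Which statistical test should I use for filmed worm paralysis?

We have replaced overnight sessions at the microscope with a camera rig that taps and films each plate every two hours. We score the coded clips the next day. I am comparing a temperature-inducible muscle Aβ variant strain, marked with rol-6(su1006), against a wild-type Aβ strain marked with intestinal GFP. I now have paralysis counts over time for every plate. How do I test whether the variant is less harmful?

The usual approach is a log-rank test between the two curves, but it cannot separate your variant from its marker. Although rolling looks like a handicap, Rollers paralyze later than intestinal GFP strains expressing the same construct. Filming and blinding leave that difference in the design.

The main fix is to film a wild-type Aβ Roller with the same temperature-sensitive smg-1 background beside your variant. A Roller without Aβ will not do, as it provides no Aβ paralysis time.

Shift synchronized third-stage larvae from 16°C to 25°C, and pilot the recording window. Film three populations per genotype, totaling over 100 animals, in each of at least three runs. Find when half are paralyzed, then analyze the within-run differences, variant minus Roller reference. Check total Aβ against loading by immunoblot at about 24 hours too.

The marker effect comes from a few strains in one laboratory, and its cause is unknown. You can measure it on your rig using one construct with each marker, but don't use that number to correct your existing curves.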